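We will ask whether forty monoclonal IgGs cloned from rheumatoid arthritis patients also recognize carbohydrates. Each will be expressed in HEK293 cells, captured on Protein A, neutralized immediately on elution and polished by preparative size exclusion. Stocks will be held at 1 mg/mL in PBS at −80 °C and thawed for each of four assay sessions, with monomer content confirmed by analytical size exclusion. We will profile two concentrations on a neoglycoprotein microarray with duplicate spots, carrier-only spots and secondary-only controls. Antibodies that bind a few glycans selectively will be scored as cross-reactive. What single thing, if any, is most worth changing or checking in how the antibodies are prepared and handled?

Let's begin at the harvest. Host proteins should mostly be removed by our two columns, and an anti-human IgG secondary won't ordinarily see them. Protein A elution can make some antibodies sticky, but we neutralize immediately and remove the aggregates by size exclusion. Broad stickiness would also show on the carrier spots or fail our selectivity rule. So we have good monomer coming off the column.

Then we freeze it, and nothing purifies it again. As PBS freezes, dibasic sodium phosphate crystallizes and the pH can fall by several units, while the antibody is concentrated against ice with no cryoprotectant. Repeating that for four sessions could create fresh aggregates in some clones.

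Would analytical size exclusion catch them? It would catch substantial damage, but a few tenths of a percent is easily passed as clean, and large particles can be lost on the frit. The array has the opposite bias. Carbohydrate binding is usually weak, and neoglycoproteins present many copies of each glycan, so a cluster of IgGs can survive washes that remove monomer, then recruit many secondary antibodies. If we apply, say, 50 µg/mL, just 0.2% aggregate is 100 ng/mL, which could be enough to give a signal.

Would our scoring reject it? Not necessarily, because avidity can amplify a negligible preference for a few glycans into a selective pattern with blank carrier spots. Duplicates would agree, the signal would rise with concentration, and the secondary-only control would stay clean.

The risk most worth removing is therefore that storage creates trace multimers that we score as cross-reactivity. We should drop the repeated freezing in PBS and keep the polished stocks sterile at 4 °C, scheduling the four sessions within a few weeks. For any hits, we should repeat the array with a freshly collected monomer fraction before calling them cross-reactive.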